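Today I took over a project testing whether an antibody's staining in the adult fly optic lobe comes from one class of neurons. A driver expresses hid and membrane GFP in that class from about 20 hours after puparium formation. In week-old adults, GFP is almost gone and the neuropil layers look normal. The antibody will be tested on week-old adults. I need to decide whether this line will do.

I should use the existing line and confirm the ablation in adults, as usual. The age at which the cells are known to be missing is the age at which I will stain.

I would be more cautious if I were asking how these neurons influence their neighbors' growth. Hid-driven death and clearance can take days in pupae, and perhaps half the membrane signal can linger two days after onset even when adults look empty. For that question, I would compare drivers by their loss during growth. Here, membrane that lingered in the pupa and has since been cleared cannot bind my antibody, so a pupal time course would not change my choice.

I will stain ablated flies and controls of the same age together and image the same region and depth. For each brain, I will divide mean GFP by mean neuropil counterstain, then calculate loss as one minus the ablated average over the control average. Repeating that calculation for the antibody channel will show whether its signal disappears with the cells.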